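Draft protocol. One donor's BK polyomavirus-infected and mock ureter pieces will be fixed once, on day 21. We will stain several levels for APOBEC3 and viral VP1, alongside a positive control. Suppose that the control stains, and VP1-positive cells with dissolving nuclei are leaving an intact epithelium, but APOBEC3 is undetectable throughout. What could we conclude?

Comments. A negative from one time point can mean merely that the observer arrived before the event. This happens in ureter at day 14, when viral protein can be plentiful but APOBEC3, which appears mostly in virus-negative neighbours of extruding cells, has barely emerged.

That explanation requires tissue that has yet to reach the late stage. Yours would have reached it, as both the dissolving nuclei and the extrusion show, and the stain would be working. The negative can be read at face value.

1. Fix on day 21 as drafted.
2. Score infected, neighbouring and distant cells against mocks.
3. Report no detectable APOBEC3 induction at late-stage foci in this donor.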